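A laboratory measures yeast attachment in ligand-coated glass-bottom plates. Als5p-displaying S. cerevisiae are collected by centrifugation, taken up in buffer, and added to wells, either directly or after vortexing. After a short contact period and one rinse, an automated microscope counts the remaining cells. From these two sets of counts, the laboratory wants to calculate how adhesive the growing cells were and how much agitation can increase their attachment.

Let U be the count for cells taken straight from culture. Because Als5p is activated by force, pelleting and resuspension multiply it by a factor p, giving S = pU. Vortexing contributes a further factor v, giving V = vpU.

The existing wells supply only S and V. Their ratio is V/S = v, so p cancels, and even a clear vortex response reveals nothing about it. Yet p can approach two after one spin. Using S as baseline then overstates adhesion and understates inducibility by that same factor.

Since p is known only for narrow conditions, U must be measured. Grow cells in buffered medium, swirl lightly, and pipette them slowly into wells without centrifuging. Prepare S and V in that same medium, matching cell input, rinsing and a brief contact time. Use triplicates from two or more cultures. Then U is the baseline, p = S/U, and total inducibility is V/U.

It follows that any necessary buffer exchange is acceptable only if, when performed with the culture's own medium, it gives p = 1 within the required precision.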